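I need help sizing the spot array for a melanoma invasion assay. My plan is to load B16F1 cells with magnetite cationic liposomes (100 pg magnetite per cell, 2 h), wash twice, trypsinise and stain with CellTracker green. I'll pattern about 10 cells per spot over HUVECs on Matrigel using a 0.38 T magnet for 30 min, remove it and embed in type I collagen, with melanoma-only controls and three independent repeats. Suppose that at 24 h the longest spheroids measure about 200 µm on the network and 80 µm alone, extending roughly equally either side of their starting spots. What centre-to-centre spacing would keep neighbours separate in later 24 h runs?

Let's draw two neighbouring spots and let both grow towards each other. A 200 µm spheroid centred on its starting point reaches 100 µm each way, so two of the longest would just touch at 200 µm spacing. The melanoma-only spheroids would touch at 80 µm, which means the network condition sets our limit.

Now, what are we measuring? The green outline marks dye retained by melanoma cells, so dim tips could make us underestimate their reach, while dye transferred to HUVECs could exaggerate it. Over 24 hours there will only be a division or two, so the label should remain easy to see. Without real extension, we would expect compact green clusters like the controls. We would have to miss about 50 µm at each facing tip to close a 100 µm gap, which seems unlikely.

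We might also wonder whether magnetite loading restrains growth. A brief loading at this dose is generally tolerated, and, more decisively, our later runs use the same loading. Any effect is already included in the measured 200 µm.

So we should use about 300 µm centre to centre, which leaves roughly 100 µm between even the longest neighbours when they point directly at each other. A 250 µm pitch should also work, but leaves only 50 µm for placement error and drift. We keep the same pitch for the melanoma-only controls, giving about eleven spots per square millimetre on a square grid, and resize if we extend the incubation or add cells per spot.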